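A hasty reader might rule out formalin for staining bacterial capsules, because it reacts with groups that antibodies may recognise. Yet loose, amino-bearing capsules can stain better after fixation, probably because they are held in place. Killing a cell need not erase what an antibody sees.

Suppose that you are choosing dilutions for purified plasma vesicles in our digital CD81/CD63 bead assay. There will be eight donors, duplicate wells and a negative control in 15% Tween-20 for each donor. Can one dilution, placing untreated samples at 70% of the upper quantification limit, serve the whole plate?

This layout relies on damage lowering a signal, but binding sites often outlive their carrier. Like capsule on dead bacteria, paired markers on broken membrane remain detectable, so the controls will tend to read high.

Here, on slender evidence, Tween-20 can almost triple the reading, putting it off scale. The probable reason differs from the capsule's: each vesicle yields several double-marked pieces. Dilution cannot make that a valid negative, so change the treatment.

1. Replace Tween-20 with about 20 minutes of cooled, detergent-free sonication.
2. Initially test 0, 5, 10, 20 and 30 minutes, keeping the shortest that levels off near background.
3. Run sonicated and untreated aliquots at your single dilution, beside a blank.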